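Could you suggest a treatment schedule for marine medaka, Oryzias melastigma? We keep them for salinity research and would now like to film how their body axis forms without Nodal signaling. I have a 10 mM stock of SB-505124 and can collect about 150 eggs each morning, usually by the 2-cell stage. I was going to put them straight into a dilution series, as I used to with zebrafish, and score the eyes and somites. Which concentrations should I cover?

Vary the starting stage along with the concentration. Japanese medaka are reported to disintegrate when this drug arrives before the blastula stage, although zebrafish tolerate it at four cells. Given only 7.5 µM as blastulae, they stay whole and develop somite loss, severe central nervous system defects and frequent cyclopia. If your species shares that sensitivity, a series started entirely during cleavage could miss every usable condition.

Divide sibling eggs among cleavage, early blastula and late blastula starts, identified under the microscope. At each stage, try solvent alone and perhaps 3.75, 7.5 and 15 µM. Those doses require 0.75, 1.5 and 3 µL of your stock per 2 mL. Equalize the solvent across wells, keep the chorions on and leave the drug in through segmentation.

Record how many embryos fall apart, and separately how many survivors have the expected defects. Adopt a stage that preserves survival, with the lowest dose that works consistently. The Japanese medaka evidence comes from a single laboratory, so your pilot must establish whether it carries over.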